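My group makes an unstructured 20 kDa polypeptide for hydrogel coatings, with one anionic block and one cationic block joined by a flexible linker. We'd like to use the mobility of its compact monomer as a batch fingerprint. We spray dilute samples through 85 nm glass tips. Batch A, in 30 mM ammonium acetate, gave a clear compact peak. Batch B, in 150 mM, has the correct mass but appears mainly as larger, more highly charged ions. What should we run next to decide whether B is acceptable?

Rerun both batches from the same dilute buffer before judging B. The buffer difference alone could explain your spectra, because ammonium acetate screens the attraction between the blocks even though it later evaporates. The ions retain the resulting expansion.

1. Exchange both into 20 mM ammonium acetate, provided they stay soluble and monomeric. Specify total ionic strength in your procedure as I = ½Σcᵢzᵢ², including the concentration and charge of every ion.

2. Keep NaCl out. Adding it to recover a compact peak would open the chain further, with little compensation from bound sodium.

3. Acquire replicates using one tip size and the same low-activation settings.

4. Build each fingerprint by summing area-normalised cross section distributions, each multiplied by its charge state's relative share of the signal. Compare the mean and compact fraction, since a single peak misses transfers between charge states.

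This behaviour is documented for only one disordered protein, so also put some of A into 150 mM buffer. If it then resembles your first spectrum of B, the buffer is the likely cause.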